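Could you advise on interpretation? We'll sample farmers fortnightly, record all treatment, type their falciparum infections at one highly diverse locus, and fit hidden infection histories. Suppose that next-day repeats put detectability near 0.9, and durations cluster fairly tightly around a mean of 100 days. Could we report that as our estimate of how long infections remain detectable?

Drug clearance needn't trouble you, since your treatment records let the model account for it.

I would pause over any design that tracks identity by one marker across gaps. If the thing tracked can end and then reappear with that marker, a model may mistake a long stay for repeated short ones. With vivax, same-genotype relapses allow exactly this, so the fitted duration is usually only a lower bound.

That requires a relapse route, however, and falciparum has no dormant liver stage. Your model has no relapses with which to join fragments. Nor would you have the poor detection or widely scattered durations that can shorten falciparum estimates. Yes, report 100 days with its credible interval in the ordinary way.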